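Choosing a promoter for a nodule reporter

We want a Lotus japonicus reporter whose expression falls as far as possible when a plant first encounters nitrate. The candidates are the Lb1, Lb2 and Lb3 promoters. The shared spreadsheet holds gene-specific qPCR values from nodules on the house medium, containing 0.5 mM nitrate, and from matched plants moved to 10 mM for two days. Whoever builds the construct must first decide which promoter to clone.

1. Do not choose from the spreadsheet ratios alone. Even 0.5 mM nitrate represses these genes unequally. Within two days, expect Lb1 to lose nearly two thirds, Lb2 half and Lb3 a third. The most sensitive candidate therefore has the most response hidden.
2. Raise fresh inoculated plants for four weeks without nitrogen, because the reporter must start from that state.
3. Give groups 0, 0.5 or 10 mM KNO₃, or 10 mM KCl, for two days and harvest together. This separates nitrate from salt and age.
4. Normalize each gene to two stable references and rank by the ratio of 0 mM to 10 mM expression, which gives the full range.
5. Calculate f = 1 − (0.5 mM expression / 0 mM expression), and favor a large f if you need to detect small doses. Avoid correcting the spreadsheet with it unless you have checked continuous exposure, whose effect is uncertain.
6. Test the finished reporter against nitrate-free plants too, because its protein signal may not follow the native transcript.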